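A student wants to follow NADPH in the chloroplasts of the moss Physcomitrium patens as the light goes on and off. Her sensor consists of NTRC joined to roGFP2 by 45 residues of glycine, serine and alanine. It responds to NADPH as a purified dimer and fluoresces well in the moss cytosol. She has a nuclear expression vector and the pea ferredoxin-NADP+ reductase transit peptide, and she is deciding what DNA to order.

**Why is adding the transit peptide not enough?**

A long flexible linker can keep a fusion from accumulating in an organelle, even when it works in vitro and in the cytosol. Neither of her checks required import, so neither could reveal this.

**What should she order?**

Her main construct should contain the transit peptide, NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2, in that order. This shortening preserves the NADPH response. She should also order the 45-residue version with the same peptide. Stronger targeting peptides and new linker compositions are untested extras.

**How should she choose between them?**

The evidence for 30 residues is narrow and does not cover moss, so she should image both against chlorophyll fluorescence. Diffuse cytosolic signal points to failed targeting, while no signal could also mean poor expression or degradation. She should keep a variant that reaches chloroplasts and still responds to NADPH. Its control needs the same linker, with all four NTRC active-site cysteines changed to serines.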